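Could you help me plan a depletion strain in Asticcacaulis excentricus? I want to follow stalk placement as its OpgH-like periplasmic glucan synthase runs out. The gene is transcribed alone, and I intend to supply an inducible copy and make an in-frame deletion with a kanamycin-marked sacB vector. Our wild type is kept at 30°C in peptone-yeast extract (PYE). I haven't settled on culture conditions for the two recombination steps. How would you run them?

Polarity is the customary worry with a deletion, but your gene has no downstream partners in its transcript. I would think instead about asking cells to endure transformation and selection just as you change the supply of one of their defences. An artificial level of expression can be adequate for an established culture and still leave cells unable to get through those stresses. The surroundings during construction can then decide which genotypes you ever see.

Your enzyme is expected to make glucans that protect the envelope in dilute conditions, and PYE has low osmolarity. Using it out of habit could leave you with only wild-type recombinants, and the false impression that your inducible copy doesn't work.

In the related Caulobacter crescentus, OpgH depletion strains should be made in M2G minimal medium with inducer. They can be unobtainable in PYE, even though they grow normally in induced PYE once finished. Osmolarity is probably responsible, but that is unproven, and your species may differ.

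Confirm that your wild type grows on M2G, then build in it with a PYE attempt alongside. Because the vulnerable stage is unknown, use M2G plus inducer for every broth and plate, from recovery after transformation to the final patches. Begin by allowing three to five days per plating. Test about 24 sucrose-resistant, kanamycin-sensitive colonies per medium with primers outside the arms, and if neither yields a deletion, reconsider the medium and complementation before picking more.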